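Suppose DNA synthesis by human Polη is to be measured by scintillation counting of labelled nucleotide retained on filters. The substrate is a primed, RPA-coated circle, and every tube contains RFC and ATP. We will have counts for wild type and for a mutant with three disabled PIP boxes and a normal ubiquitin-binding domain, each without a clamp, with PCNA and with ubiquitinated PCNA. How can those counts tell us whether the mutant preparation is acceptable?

Write the counts as C = B + A × F, where B is the enzyme-free background, A is basal synthesis and F is the clamp's effect. Without a clamp, F = 1. For each protein, therefore, F = (C with clamp − B)/(C without clamp − B), provided that A stands well above background.

Removing PIP boxes does not simply return F to one. Both clamps inhibit this mutant, because its ubiquitin-binding domain needs a PIP box for net stimulation.

Confirm that F exceeds one for wild type. If the mutant's A matches a reference preparation, accept F below one as expected and keep the protein.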